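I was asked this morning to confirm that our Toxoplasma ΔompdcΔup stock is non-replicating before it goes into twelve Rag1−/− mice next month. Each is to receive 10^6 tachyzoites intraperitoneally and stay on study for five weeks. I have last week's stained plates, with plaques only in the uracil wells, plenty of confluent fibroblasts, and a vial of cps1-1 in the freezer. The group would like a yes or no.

A quick yes would confuse needing uracil with being unable to grow in mice. This strain starts dividing near 1 µM, so I should expect roughly tenfold expansion and deaths in two to three weeks, without reversion. Host uracil is the probable, unproven cause. I will titrate washed parasites beside cps1-1, which these mice reportedly tolerate, using zero and twofold steps from 0.25 to 512 µM, and count parasites per vacuole at 32 hours. If ours starts far lower, I will recommend cps1-1, piloted for at least four weeks with humane endpoints.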